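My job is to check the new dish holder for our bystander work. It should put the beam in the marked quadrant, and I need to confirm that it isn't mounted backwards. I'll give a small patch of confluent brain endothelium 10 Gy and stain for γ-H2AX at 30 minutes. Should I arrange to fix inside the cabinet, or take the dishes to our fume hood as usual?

Taking them away would rock the medium over live, signalling cells. Where a response is sustained by secretions pooling near each cell in turn, rocking can damp it. In these cultures that probably explains why transport can lower damage outside the field, and it may well happen in mine.

But to mislead me, it would have to change the thing I'm reading, which is simply the quadrant containing the bright patch. At 10 Gy, the beam itself breaks DNA in every nucleus it crosses, and those cells are attached to the dish. Losing some scattered positives around them can neither hide that patch nor shift it to another quadrant.

Waiting in the cabinet would gain nothing. I'll carry the dishes to the hood, fix and stain as usual, and check the patch against the mark.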